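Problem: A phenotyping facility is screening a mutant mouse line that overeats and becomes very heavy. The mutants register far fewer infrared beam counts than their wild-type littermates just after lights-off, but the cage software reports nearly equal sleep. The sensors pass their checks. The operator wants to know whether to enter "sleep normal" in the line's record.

Likely cause: The software infers sleep from inactivity, typically 40 seconds without a break. In diet-induced obesity, this can wipe out a true excess of an hour or two daily. Wider bodies may trip beams with smaller movements, although that explanation is untested. Whether this mutant is affected in the same way needs checking.

Action: Enter "reduced locomotor activity; sleep not determined," supported by each animal's counts per light phase and two-hour bin. Do not treat an unchanged answer at 20, 30 or 50 seconds as confirmation, because those settings can all miss the difference.

To fill in the sleep field, record EEG/EMG from both genotypes under conditions that preserve their usual weight gain. Keep the beams running, and calculate software sleep minus EEG sleep for every animal in each phase. Subtract the wild-type mean of this bias from the mutant mean. Use the software for this line only if the result is small relative to the effect you need to detect, and verify any retuned threshold on different mice.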